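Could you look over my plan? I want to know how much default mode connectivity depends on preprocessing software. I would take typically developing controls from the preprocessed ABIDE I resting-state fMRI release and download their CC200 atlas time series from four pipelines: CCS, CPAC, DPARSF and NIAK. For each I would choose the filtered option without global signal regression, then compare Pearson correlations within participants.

Those downloads would confound pipeline with filtering. In this release, NIAK's "filtered" series are not band-passed and equal its unfiltered ones, while the other three really are filtered. For a few participants, subtract each pipeline's unfiltered series from its filtered series; all zeros means the option did nothing. Then plot spectra using each site's repetition time, looking for the sharp drop above 0.1 Hz that marks filtering. Matching removes the confound, although NIAK's connectivity stays much weaker, for reasons still unexplained. Run your comparison on unfiltered series from all four.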